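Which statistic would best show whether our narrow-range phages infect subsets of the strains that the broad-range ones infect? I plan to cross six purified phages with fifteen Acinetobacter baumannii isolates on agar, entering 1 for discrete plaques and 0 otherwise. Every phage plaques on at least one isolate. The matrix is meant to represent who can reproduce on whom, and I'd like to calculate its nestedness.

In A. baumannii, a pair that gives no plaques can still produce phage in broth. Your zeros could therefore hide real links and make generalists look like specialists, whatever statistic you choose.

Keep the ones and retest the zeros in triplicate. Combine 60 µl overnight culture with 6 ml LB containing 10^4 plaque-forming units (PFU)/ml. Grow for three days at 37°C and 180 rpm, subculturing 1:100 daily. Carry phage-only, isolate-only and known-host controls throughout. Filter the endpoints, or use chloroform for tolerant phages, and count each phage on an isolate where it plaques.

Change a zero to one when titres lie far above both the phage-only control and the roughly 1 PFU/ml that dilution leaves, with no plaques from the isolate alone. Keep the zero when the phage disappears but thrives on its known host. Many zeros will stand. Then calculate NODF, a standard nestedness index, and compare it with randomised matrices. The links will describe replication, which doesn't establish growth suppression.

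"Why would agar and broth disagree? Does the plan hinge on that?"

The reason is unsettled. The bacterial capsule might differ between them, or infection might be too inefficient to build a plaque. Broth passage detects new phage either way, so retest the zeros before computing anything.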